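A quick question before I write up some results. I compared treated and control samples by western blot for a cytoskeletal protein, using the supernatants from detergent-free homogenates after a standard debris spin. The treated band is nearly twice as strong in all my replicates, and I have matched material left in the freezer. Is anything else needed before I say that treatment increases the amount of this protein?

A debris spin can pellet much of a cytoskeletal protein, so a treatment that makes less of it sediment will look like a gain in every replicate. Boil some of your frozen material in SDS buffer and blot it uncleared. Homogenize and spin the rest as before, resuspend the pellet to the supernatant's volume, and blot equal volumes of each. From those signals, find the pelleted fraction, P/(P + S). Claim an increase only if the uncleared signal rises. If it stays level and the pelleted fraction falls, describe the effect as redistribution.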